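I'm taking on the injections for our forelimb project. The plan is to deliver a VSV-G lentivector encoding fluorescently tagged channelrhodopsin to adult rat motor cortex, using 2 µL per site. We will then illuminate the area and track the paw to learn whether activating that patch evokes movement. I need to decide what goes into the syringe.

A quick negative result could make me dismiss this patch when I had simply recruited too few neurons. Vector alone reaches only about a third of those near the injection.

I should include 4 U of bovine testicular hyaluronidase, Type I-S, within the 2 µL total. That brings the fraction to roughly half without expanding the transduced volume. I won't increase it, since 20 U offers little more and 40 U produces visible degeneration.

At 4 U, degeneration after one day looks like that from PBS, but that is only a visual impression, and safety over our longer experiment is unknown. I'll pilot vector with and without enzyme, comparing labelled fractions, surviving neurons and forelimb use with the light off.

Why would digesting matrix help a vector? Most likely, the hyaluronan-rich coat around mature neurons keeps particles from their surface, and the enzyme opens a way through.

I'll use 4 U for the main cohort if it improves coverage usefully without neuron loss or altered baseline movement. Otherwise, I'll omit it.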